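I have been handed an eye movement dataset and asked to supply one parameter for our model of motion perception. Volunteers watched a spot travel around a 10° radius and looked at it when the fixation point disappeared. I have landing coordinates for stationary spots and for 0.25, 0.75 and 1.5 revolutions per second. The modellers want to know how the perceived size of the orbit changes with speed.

If I regress landing radius on speed, I will probably hand over a convincing shrinkage parameter. But saccades land inside an orbit long before attention loses the target, apparently for reasons of saccade programming. The model would treat that as perception.

How exposed are my conditions? Linear speed, v = 2π × radius × rate, comes to 16, 47 and 94°/s. Using gain ≈ 0.39 + 0.56 exp(−0.010v), I expect amplitudes near 87%, 74% and 61% of the radius, against 95% at rest.

If I accept a gain of 0.85, my ceiling is about 20°/s, or 20/(2π × 10) = 0.32 rev/s. Only the slowest moving condition qualifies as a position measure. Those constants are provisional, so I will plot each volunteer's gain, first restoring any short saccades rejected for missing the orbit.

Even below the ceiling, I cannot call the remaining undershoot perceived shrinkage. I will tell the modellers that these landings cannot supply their parameter, and propose that volunteers judge the orbit against a comparison ring while holding fixation.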